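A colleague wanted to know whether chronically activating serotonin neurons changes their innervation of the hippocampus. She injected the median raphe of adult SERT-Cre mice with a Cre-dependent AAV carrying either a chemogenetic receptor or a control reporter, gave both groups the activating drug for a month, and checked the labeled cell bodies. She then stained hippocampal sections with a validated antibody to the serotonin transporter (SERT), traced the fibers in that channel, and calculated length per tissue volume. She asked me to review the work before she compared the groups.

Fiber measurements like these arise when an antibody binds a protein in the axon, so their meaning depends on which cells make that protein. When the protein is a viral reporter, some can be made without Cre in non-serotonergic raphe neurons. Their axons then enter the count, even if the injection site looks largely specific, and each terminal field needs co-staining for SERT and serotonin.

My colleague, however, traced SERT itself. The viral label played no part in deciding which fibers counted, so stray reporter expression could not add axons to her measurement. Her mice were also adults, well past the first two weeks or so of life, when neurons outside the raphe express the transporter too.

Her analysis can go ahead as planned. She should keep staining and tracing settings constant, remain blind to group, average the fields within each mouse, and compare the groups with the mouse as the unit. The result should be reported as the density of SERT-positive axons.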